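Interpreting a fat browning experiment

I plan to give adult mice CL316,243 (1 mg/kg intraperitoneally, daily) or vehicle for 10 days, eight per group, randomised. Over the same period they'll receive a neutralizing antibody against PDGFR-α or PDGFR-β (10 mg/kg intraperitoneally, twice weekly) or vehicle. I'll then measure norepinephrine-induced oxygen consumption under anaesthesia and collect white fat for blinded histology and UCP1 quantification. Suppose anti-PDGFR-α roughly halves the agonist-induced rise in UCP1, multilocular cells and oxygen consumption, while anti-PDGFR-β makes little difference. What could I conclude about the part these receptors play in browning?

I first wonder whether the antibody could reduce browning by disturbing blood vessels. To halve the response, it would need to impair perfusion substantially. Yet pericytes depend mainly on PDGFR-β, while PDGFR-α in fat lies chiefly on stromal cells, including adipocyte progenitors. Vascular damage should therefore be more evident with anti-PDGFR-β, which did little, so I think this explanation unlikely.

Vehicle does not control for immunoglobulin effects, but the other antibody at the same dose largely does, particularly if the isotypes match. Its lack of effect is less informative about PDGFR-β itself, because incomplete blockade would look the same. Confirming reduced receptor phosphorylation in fat would settle that.

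I would conclude that PDGFR-α signalling is needed for the full browning response to CL316,243, while PDGFR-β appears largely dispensable over these ten days, provided it was blocked. UCP1 and histology establish the effect in white fat, and oxygen consumption supports it, although that also includes classical brown fat. Reduced recruitment of beige cells from progenitors is a plausible mechanism, but identifying the responsible cells would take lineage tracing or cell-specific deletion. The remaining half could reflect incomplete blockade or conversion of existing adipocytes.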